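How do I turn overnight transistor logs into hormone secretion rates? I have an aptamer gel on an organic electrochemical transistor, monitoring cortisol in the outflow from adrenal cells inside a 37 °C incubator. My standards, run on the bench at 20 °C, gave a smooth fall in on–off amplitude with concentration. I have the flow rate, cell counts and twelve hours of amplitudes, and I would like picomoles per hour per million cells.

Recalibrate at 37 °C before converting anything. Warming can silence or invert an aptamer's response even though it still binds, probably by changing its unbound shape and hence how it refolds. Neutral cortisol evidently signals through the DNA layer's capacitance, even in a dilute gel at physiological salt. Your bench curve could therefore turn a secretion pulse into a dip, and subtracting a temperature offset would not fix that.

Run three gels and nonspecific DNA controls in your medium at 21, 25, 35 and 37 °C. Establish a stable blank at each, then add increasing standards for 15 minutes apiece. Calculate signed R = amplitude − blank and, where it clearly exceeds the controls, fit R = Rmax·c/(KD + c) against free cortisol c.

With the 37 °C blank and fit, c = KD·R/(Rmax − R) below saturation. Subtract any inlet cortisol, multiply by flow, and divide by millions of cells.

If 37 °C is silent, those logs cannot give rates. Change aptamers or thermostat the sensor elsewhere. Reversal is thinly documented, so let your standards decide.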